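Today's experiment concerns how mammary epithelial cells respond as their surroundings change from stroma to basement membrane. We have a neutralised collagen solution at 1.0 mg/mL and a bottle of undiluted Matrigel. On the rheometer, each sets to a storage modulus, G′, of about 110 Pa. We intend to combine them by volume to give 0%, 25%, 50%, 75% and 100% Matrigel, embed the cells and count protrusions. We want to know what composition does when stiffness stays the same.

You might expect five gels at 110 Pa. Expect instead that G′ will hold at about 25% Matrigel, drop below both pure gels at 50% and 75%, and recover in pure Matrigel.

The reason is that each liquid dilutes the other, and networks lose stiffness faster than they lose protein. Halve the collagen and its modulus falls roughly four- to eightfold. Matrigel may also stop fibrils from connecting, while being too dilute itself to carry the load.

So first, write down the final collagen concentrations. Our blends contain just 0.75, 0.50 and 0.25 mg/mL.

Second, estimate what dilution alone would do: G′(f) = Gc(1−f)^a + Ge·f^b. Here f is the Matrigel fraction, and Gc and Ge are the pure collagen and Matrigel moduli. Get a and b by diluting each material separately and fitting log modulus against log concentration. Provisional exponents of two give 55 Pa at the midpoint. This guide is unvalidated and may overstate softening at 25%.

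Third, and most importantly, measure every blend at least in triplicate, with one Matrigel lot. Polymerise on the rheometer for 30 minutes at 37 °C, then read G′ at 1 Hz and 1% strain. A value above your baseline suggests reinforcement, and one below it suggests interference.

Fourth, examine fibril length and branching by confocal reflection, beside collagen diluted equally with buffer. Pure Matrigel will show no fibrils.

Fifth, treat protrusion counts in any softened blend as confounded, since ligands, stiffness and connectivity changed together. To avoid diluting the collagen, fix its final concentration with a stronger stock. Then measure again, because those gels may stiffen.

The evidence for this pattern is narrow and does not separate dilution from interference. Your own measurements must locate the dip for your collagen source, concentration and Matrigel lot.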